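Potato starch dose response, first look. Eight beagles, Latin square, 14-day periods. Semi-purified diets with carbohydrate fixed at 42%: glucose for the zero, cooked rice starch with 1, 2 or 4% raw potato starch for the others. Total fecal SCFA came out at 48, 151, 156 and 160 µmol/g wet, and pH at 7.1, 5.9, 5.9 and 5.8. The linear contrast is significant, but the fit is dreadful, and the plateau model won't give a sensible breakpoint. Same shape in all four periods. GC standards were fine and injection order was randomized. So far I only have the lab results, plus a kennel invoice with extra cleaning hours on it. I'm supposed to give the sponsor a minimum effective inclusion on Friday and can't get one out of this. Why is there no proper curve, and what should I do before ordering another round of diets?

Your zero isn't a matched control: it also swaps rice starch for glucose. That jump drives the contrast, while 1 to 4% is nearly flat.

At 42%, glucose probably caused osmotic diarrhea, explaining the low SCFA, high pH and extra cleaning. It also leaves the colon little to ferment. Diarrhea isn't a consistent response, so get stool scores, intake and weights by diet today, involve the vet if they confirm it, and measure dry matter on retained feces. Dividing SCFA by the dry matter fraction corrects dilution but cannot rescue a sick control. Reanalyze without glucose, and assay the diets for resistant starch, since rice may supply plenty or processing may have gelatinized the potato starch.

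Tell the sponsor the jump probably reflects the control and no minimum can be estimated yet: 1% could be sufficient or do nothing. Pilot rice starch alone against 4% potato starch, added unheated, confirming normal stools. If SCFA differ, test 0, 0.5, 1, 2 and 4%. Otherwise, go higher.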